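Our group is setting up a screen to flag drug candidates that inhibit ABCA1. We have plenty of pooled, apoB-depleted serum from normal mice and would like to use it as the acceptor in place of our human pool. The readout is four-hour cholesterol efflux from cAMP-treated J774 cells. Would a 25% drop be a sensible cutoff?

First measure your assay window: test the pool on replicate wells with and without cAMP, correct each for its serum-free blank, and subtract untreated from treated efflux. Mouse serum will probably leave only 0-2 percentage points out of 10-12%, much less than human serum. Complete ABCA1 inhibition would then lower the total by about a tenth, and your cutoff would miss it. That estimate has little replication behind it, so trust your own measurement. If the window is that narrow, screen with lipid-free apoA-I instead.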